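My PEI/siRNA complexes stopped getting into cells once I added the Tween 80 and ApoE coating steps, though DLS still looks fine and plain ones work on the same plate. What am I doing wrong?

My best bet is the Tween 80. It anchors ApoE on solid nanoparticles, but can abolish polyplex uptake while size and charge in buffer look normal, possibly because the complexes fall apart in medium. Compare plain, Tween-only, ApoE-only and fully coated complexes on one plate.

1. If Tween-only fails, omit it. Using less is no sure fix, since lower concentrations can destabilise PEI complexes.
2. If ApoE-only fails, it may be masking the positive charge, or free ApoE may be competing for receptors. Titrate it down, check zeta potential, and confirm that your cells express LDLR or LRP1.
3. If only the combination fails, drop the Tween, and run a gel with and without heparin to check for released or lost siRNA, especially if you spin the particles.

The simplest fix is ApoE adsorbed directly onto plain complexes, starting at 12.5 µg/mL for an hour at room temperature. Expect only a small gain with PEI, which holds little ApoE. A more hydrophobic polymer may gain more.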